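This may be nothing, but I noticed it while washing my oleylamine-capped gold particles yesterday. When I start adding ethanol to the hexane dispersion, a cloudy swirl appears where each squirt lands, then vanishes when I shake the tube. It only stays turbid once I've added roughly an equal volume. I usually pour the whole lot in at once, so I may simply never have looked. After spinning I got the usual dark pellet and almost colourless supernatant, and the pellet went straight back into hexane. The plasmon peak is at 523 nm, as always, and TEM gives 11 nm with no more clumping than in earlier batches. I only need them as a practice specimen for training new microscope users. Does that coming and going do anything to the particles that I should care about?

No, it does nothing you need to care about, and your particles are fine to use. Where each squirt lands, the liquid is briefly rich in ethanol, a poor solvent for the oleylamine coating, so the particles gather into loose clusters that scatter light. Shaking dilutes that patch with hexane and they separate again. At roughly equal volumes, the whole mixture is a poor enough solvent for the cloudiness to stay.

The coating keeps the gold cores apart throughout, which is why the process reverses. Lasting aggregation would show up as a pellet that resists redispersing, a purple or blue dispersion, or a broadened plasmon peak at longer wavelength. Your easy redispersion, usual 523 nm peak and unchanged TEM images already cover that.

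Carry on pouring the ethanol in all at once. The same thing has almost certainly been happening each time, just too quickly to notice. The point where the cloudiness persists is a handy guide with an unfamiliar batch, since you can go a little beyond it, spin, and check for a nearly colourless supernatant.

For the training sessions, make a few spare grids from this batch. They generally keep for months in a dry grid box, so you'll have a replacement ready when a beginner bends one.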